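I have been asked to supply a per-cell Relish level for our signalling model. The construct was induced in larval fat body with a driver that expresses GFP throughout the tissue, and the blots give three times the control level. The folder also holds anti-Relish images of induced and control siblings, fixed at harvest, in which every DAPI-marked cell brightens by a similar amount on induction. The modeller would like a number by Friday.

I will use threefold as the per-cell estimate, with uncertainty from the biological replicates. A blot ratio misleads when the protein builds up in only some cells, which can happen even under a driver that gives even GFP. Had GFP been my only evidence, I would have stained for Relish and counted the responders. But these images already show Relish itself, under matching conditions, with cells identified independently, and the population rises together. The tissue average therefore describes a typical cell, and I can send it off without correction.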